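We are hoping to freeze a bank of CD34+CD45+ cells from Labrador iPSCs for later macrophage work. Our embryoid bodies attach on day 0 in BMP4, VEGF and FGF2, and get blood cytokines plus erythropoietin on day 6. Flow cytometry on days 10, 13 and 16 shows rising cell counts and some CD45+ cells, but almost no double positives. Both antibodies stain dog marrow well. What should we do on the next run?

Such profiles typically arise when sampling begins after the progenitors have come and gone. In these canine cultures, the apparently primitive CD34+CD45+ population surfaces on days 6–7, alongside the earliest round cells, and can be lost by day 9. CD45+ cells persist, and erythroid cells swell your counts.

Move the harvest to day 7, even though the cytokines are only a day old and little is floating. Fill the bank by plating more wells. Evidence across lines is thin, so first stain yours every day from day 5 to day 9.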